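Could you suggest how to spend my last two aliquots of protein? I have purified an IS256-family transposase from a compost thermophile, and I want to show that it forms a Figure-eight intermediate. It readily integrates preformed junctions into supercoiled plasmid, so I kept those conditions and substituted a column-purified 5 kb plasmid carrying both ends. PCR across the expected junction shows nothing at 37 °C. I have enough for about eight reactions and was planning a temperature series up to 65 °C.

Spend the protein on donor topology first. Your integration result shows that the enzyme is active, but it cannot tell you which DNA form suits end joining. ISCth4, from the same family, favors supercoiled target for integration yet needs linearized donor to give detectable junctions. A temperature series on uncut plasmid could therefore be blank throughout, and a thermophilic origin does not guarantee that heat will help.

Open the plasmid at a unique backbone site, away from both ends and their flanking DNA, and purify it before it meets the transposase. Use four reactions at 37 °C, with submicromolar protein wherever it is included. These are linear donor, an equal amount of supercoiled donor, linear donor with a single end, and linear donor without protein. Sample each at several times. Once the reactions are stopped, linearize the supercoiled samples too, and run your outward-facing PCR. Clone any band and sequence a few dozen colonies.

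Save the other reactions for a repeat. Little is known about how widely this preference holds, so the paired donors are your own test of it.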